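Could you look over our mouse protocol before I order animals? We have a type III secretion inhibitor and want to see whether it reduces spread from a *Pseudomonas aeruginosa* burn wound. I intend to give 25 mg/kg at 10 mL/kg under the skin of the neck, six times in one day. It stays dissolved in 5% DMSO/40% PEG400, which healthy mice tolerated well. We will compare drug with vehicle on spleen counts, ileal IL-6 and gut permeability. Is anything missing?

Change the vehicle first. At 40%, PEG400 can stop your organism growing, and DMSO slows it at 5%. The mixture can also lower spleen counts, inflammation and gut permeability from a remote injection site. Your controls may end up so much less sick that a useful inhibitor appears to do nothing. Matching the vehicle cannot recover that benefit, and good tolerance in healthy mice does not address it.

Here is the plan I would follow.

1. Aim for 2.5 mg/mL, which is your dose divided by your dosing volume.
2. Make 10–20% w/v 2-hydroxypropyl-β-cyclodextrin or sulfobutylether-β-cyclodextrin in sterile water. Stir or sonicate in the dry inhibitor, without a DMSO stock. Check pH and tonicity, filter-sterilize once clear, and confirm content and stability.
3. If it will not dissolve, move to a suspension in carboxymethylcellulose or hydroxypropylmethylcellulose, or to sesame, corn or cottonseed oil. Never put these into a vein.
4. Record growth curves for your strain in plain medium, in each excipient and in the finished vehicle, with nutrients held constant. Slower growth counts as activity.
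5. Give burned, infected mice either the vehicle or the same volume of saline, using all six neck injections and all three readouts. This is the deciding test. Proceed only if the difference is small compared with the benefit you expect from the inhibitor.
6. Run the main experiment with saline, vehicle and drug groups. Drug against saline alone would mix the effects of the compound and its carrier.
7. If only DMSO or PEG will work, keep the cumulative amount as low as possible and power the experiment for the narrower treatment window.

The evidence in animals comes from one heavily dosed model, so I cannot tell you how large the interference would be in yours. Cyclodextrin needs the same scrutiny, and your pilot will provide it.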